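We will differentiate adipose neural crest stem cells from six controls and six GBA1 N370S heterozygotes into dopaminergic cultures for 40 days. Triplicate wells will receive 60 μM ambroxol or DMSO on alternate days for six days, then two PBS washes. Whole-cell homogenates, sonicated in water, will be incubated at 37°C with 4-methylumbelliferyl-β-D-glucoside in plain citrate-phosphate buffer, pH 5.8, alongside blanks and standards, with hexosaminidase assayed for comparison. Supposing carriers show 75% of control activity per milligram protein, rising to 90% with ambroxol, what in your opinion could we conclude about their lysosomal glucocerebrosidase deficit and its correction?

If these numbers turned out to mislead despite good blanks, standards and hexosaminidase values, I would look first at which enzyme released the fluorophore. None of those controls tests that. Both lysosomal GBA1 and non-lysosomal GBA2 cleave this substrate, and the usual assay favours GBA1 through taurocholate, which activates it and suppresses GBA2, together with a more acidic pH.

Here I have fresh water homogenates, no detergent and pH 5.8, which is close to ideal for GBA2. Meanwhile, GBA1 has to rely on diluted endogenous lipids and saposin C. GBA2 is well expressed in neural cells, so a substantial contribution is likely, although I can't specify its share.

It wouldn't need to dominate to change the interpretation. If GBA2 supplied half the control signal and stayed constant, 75% total activity would mean 50% GBA1 activity, and 90% would mean 80%. If it supplied little, the deficit would be near 25%. Both are plausible in heterozygotes, so the reasonable-looking result is no reassurance. GBA2 could also vary with differentiation or treatment.

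I also wonder about ambroxol carryover, since this weak base accumulates in cells and can inhibit GBA1 near this pH. Washing and dilution should reduce that, and any residue would tend to hide a rise, so I regard it as secondary.

I could conclude only that total β-glucosidase activity at pH 5.8 is lower in carriers and rises with ambroxol. A GBA1 contribution is likely, but I couldn't claim a 25% lysosomal deficit or its correction to 90%. I would repeat the assay with taurocholate at about pH 5.2–5.4, confirming specificity with titrated conduritol B epoxide and a GBA2 inhibitor such as low-nanomolar AMP-DNM. Showing correction inside lysosomes would also need a live-cell activity probe or lipid substrate measurements, because homogenates include enzyme that never reached them.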